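**13C-glycerol tracing in infected macrophages can fail when glucose is present**

In practical experience, Listeria-infected J774A.1 macrophages given 13C-glycerol alongside just 2.5 mM glucose yield no label in either host or bacterial amino acids. Keeping a little glucose is tempting because, also from experience, it keeps these cells healthy for days, whereas replacing it entirely harms them. But the blank misleads if you conclude that the bacteria cannot use glycerol. In glucose-free medium they do use it, and bacterial alanine reaches roughly 10% 13C excess, well above host levels.

One untested explanation is that glucose inhibits glycerol uptake by the host. Alternatively, glycerol may enter but be swamped by unlabelled carbon from glucose. Either way, a blank shows only that little supplied glycerol ended up in protein. It does not exclude bacterial use of unlabelled glycerol made by the host.

To test whether the bacteria can use supplied glycerol, withdraw glucose briefly. Grow the macrophages with glucose for three days, then switch to glucose-free RPMI containing 20 mM [U-13C3]glycerol just before infection. Keep glucose out until harvest six hours later, and analyse host and bacterial protein separately. This recipe gives clear labelling, although it does not rest on a matched comparison with glucose present. Six hours is not a known safe limit, so monitor host viability. Withdrawal may also increase reliance on glycerol, so report the result as glycerol use in glucose-deprived cells.

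Experience of the blank comes from 15 mM glycerol with 2.5 mM glucose in Listeria-infected J774A.1 cells. Other concentrations, hosts and bacteria may also be affected.

If you use another system or need glucose, label parallel infections for six hours with 20 mM 13C-glycerol, with and without your intended glucose concentration. Include an unlabelled control, and compare alanine and aspartate enrichment, host viability and bacterial counts. If bacteria label adequately with glucose, keep it. If they do so only without it, withdraw it briefly, provided viability holds. If neither arm labels, check the tracer, assay and cell health, because interference remains possible. This comparison detects a glucose effect without identifying its cause.

Keep glucose for routine intracellular growth assays, when it is itself the tracer, and with 13C-pyruvate, which labels host amino acids despite equimolar glucose. When the question is whether Listeria in J774A.1 cells can use supplied glycerol, leave glucose out during labelling.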